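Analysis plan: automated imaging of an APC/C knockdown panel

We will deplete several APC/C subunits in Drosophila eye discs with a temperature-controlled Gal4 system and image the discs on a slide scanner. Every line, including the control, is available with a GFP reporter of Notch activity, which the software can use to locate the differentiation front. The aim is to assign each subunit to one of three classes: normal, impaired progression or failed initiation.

Primary classification. Classes will be assigned from animals without the reporter. The software will use furrow morphology and Elav staining, and a furrow with photoreceptors at the posterior midline will count as initiation.

Rationale. A reporter shared by all groups does not cancel out if it affects only weakened tissue. In eye discs with ey-Gal4-driven Cdc16 RNAi, dpp-lacZ abolishes a furrow that would otherwise form and progress poorly, while controls carrying it still make one. Such an effect would put a subunit in the wrong class. This does not establish that our Notch reporter is either a modifier or neutral, so we will check it with each knockdown.

Reporter comparison. Each cross will yield knockdown siblings with and without GFP. They will share a temperature schedule that leaves the defect room to become more severe. We will compare furrow presence and Elav-positive area divided by eye field area. GFP brightness will not serve as evidence of neutrality.

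Decision rule. A consistent difference will be attributed to the reporter or co-inherited material. Where severity is unchanged, we will use carriers as usual. Elsewhere, only noncarriers will enter the phenotype table.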